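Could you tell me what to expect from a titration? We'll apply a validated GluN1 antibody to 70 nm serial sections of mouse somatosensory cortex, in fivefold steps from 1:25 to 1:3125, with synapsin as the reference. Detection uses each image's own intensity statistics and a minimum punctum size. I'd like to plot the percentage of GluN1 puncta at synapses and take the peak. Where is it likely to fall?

Notice that your yardstick is exposed to the very thing you are varying. When a reference moves, a ratio reports only how far the two quantities part company. Ultraviolet exposure of one face of a mouse ear illustrates this: deep pigment rises there but, for unknown reasons, falls on the shaded face, so comparing faces exaggerates the gain.

Your two counts will move in the same direction, which hides change. Dilution removes synaptic and nonsynaptic puncta roughly together, possibly helped by the normalisation and size filter. You could therefore pick a minor hump at the dilute end and miss most of your synapses.

Expect no real peak. The evidence is limited to a few series, but the percentage stays roughly level over this range while detected synapse density falls about two- to eightfold. Plot synapses per cubic micrometre, using at least three consecutive sections and one cutoff throughout. Choose a dilution that preserves that density, probably between 1:25 and 1:125. Save the percentage for ranking this antibody against other GluN1 antibodies.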